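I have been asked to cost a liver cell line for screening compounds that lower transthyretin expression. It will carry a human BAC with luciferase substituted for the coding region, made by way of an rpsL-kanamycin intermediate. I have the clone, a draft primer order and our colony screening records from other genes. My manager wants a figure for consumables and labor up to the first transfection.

I could divide the clones I need by our usual success fraction, but that assumes the intended BAC can propagate. At this locus, a cassette running with the gene may leave me nothing usable however many plates I buy. Running against the gene, it gives recoverable intermediates. Having its own promoter and being removed later do not make its direction irrelevant.

So I will fix the primer order first. One oligo joins the 50 sense bases before the start codon to the reverse complement of the last 24 cassette bases, at the kanamycin end. The other joins the reverse complement of the 50 bases after the stop codon to the first 24.

I have no dependable success rate, so I will budget for 96-well PCR screening of both junctions and revise after the first plate. I also need pulsed-field digests, a stability check, two retransformations, the exchange for sense-oriented luciferase, and sequencing. This precedent covers one locus only. For any additional gene, I will cost both orientations.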